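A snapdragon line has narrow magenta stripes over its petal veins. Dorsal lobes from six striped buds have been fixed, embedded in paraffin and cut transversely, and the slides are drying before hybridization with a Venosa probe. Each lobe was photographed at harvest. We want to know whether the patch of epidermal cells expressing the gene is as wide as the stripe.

The desired offset is the expression edge minus the pigment edge. Taking the latter from a harvest photograph adds errors from curvature, shrinkage and section position. These largely cancel if both edges come from one section.

Snapdragon pigment can survive embedding, then vanish during dewaxing and later processing, before signal develops. That section must therefore be imaged twice. Check for stripes, and photograph every section in brightfield while still in wax. Hybridize, rephotograph, align by anatomy and count cells between the edges. Retention is only qualitatively established, so verify fine positions against fresh tissue.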